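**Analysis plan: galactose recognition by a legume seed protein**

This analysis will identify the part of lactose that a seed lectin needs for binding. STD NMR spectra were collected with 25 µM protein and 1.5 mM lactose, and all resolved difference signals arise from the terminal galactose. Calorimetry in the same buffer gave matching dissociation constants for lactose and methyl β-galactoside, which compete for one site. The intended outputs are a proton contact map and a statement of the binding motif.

We will report galactose as the motif. A residue without STD signals can still supply necessary contacts, so a spectrum alone would call for follow-up with a monosaccharide glycoside and a linkage isomer. Here the galactoside already binds the same site as tightly as lactose does, which excludes a hidden requirement for glucose. No further ligands will be run.

The map will use the fractional intensity loss on saturation, (Ioff − Ion)/Ioff, expressed relative to the strongest proton. Overlapping resonances will be labelled undetermined.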